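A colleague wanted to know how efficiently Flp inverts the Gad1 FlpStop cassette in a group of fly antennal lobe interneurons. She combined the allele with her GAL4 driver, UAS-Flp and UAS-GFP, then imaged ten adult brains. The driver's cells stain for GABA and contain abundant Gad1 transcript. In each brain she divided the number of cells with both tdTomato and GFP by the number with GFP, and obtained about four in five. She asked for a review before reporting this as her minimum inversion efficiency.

Her analysis is sound, and she can report it as planned.

The thing to check with this kind of count is where the reporter sits. FlpStop places UAS-tdTomato inside an endogenous gene, and such a reporter can stay completely dark despite GAL4 and Flp, apparently when the cell keeps the host locus silent. That would be a real worry if she had put the Gad1 allele into cholinergic neurons, where red cells might greatly underestimate inversion. She would then need a broad driver to show that the allele worked.

Her interneurons, however, contain GABA and transcribe Gad1. The host locus is active in the very cells she counted, and the result is within the roughly 70–95% expected of a working pairing. There is no dark allele to investigate, so extra crosses would add nothing.

She should keep the independent GFP as her denominator, show the fraction for each brain, and give the mean and spread across brains. Calling it a minimum is right, because an inverted cell can occasionally escape detection.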